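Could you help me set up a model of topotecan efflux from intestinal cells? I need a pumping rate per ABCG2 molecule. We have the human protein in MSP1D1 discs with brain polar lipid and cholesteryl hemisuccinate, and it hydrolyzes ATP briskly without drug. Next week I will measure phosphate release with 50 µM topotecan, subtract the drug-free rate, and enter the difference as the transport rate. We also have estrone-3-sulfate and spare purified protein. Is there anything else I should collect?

Your subtraction will probably give a negative pumping rate for a drug that ABCG2 does transport. Topotecan raises hydrolysis in liposomes, but expect it to lower hydrolysis in your discs.

If a fraction f of transporters carries drug, your difference is approximately f × (v_loaded − v_empty). It compares two cycling speeds. Discs accelerate the empty cycle enough to overtake the topotecan-loaded one, which is probably held back by slower closure around the drug.

I would proceed as follows.

1. Assay vehicle, topotecan, estrone-3-sulfate and a known inhibitor together at 37 °C with 2 mM ATP and 10 mM MgCl₂. Start both substrates at 50 µM. Estrone-3-sulfate should push even your brisk baseline higher.
2. Titrate topotecan and check a second disc preparation, since support for the reversal is limited.
3. Put your spare protein into liposomes and repeat, comparing absolute rates as well as ratios.
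4. Measure ATP-dependent topotecan uptake into those liposomes, and divide by the number of transporters with their ATP sites facing outward.

Build the model on that uptake rate. Even liposome hydrolysis can overstate substrate movement roughly twentyfold.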